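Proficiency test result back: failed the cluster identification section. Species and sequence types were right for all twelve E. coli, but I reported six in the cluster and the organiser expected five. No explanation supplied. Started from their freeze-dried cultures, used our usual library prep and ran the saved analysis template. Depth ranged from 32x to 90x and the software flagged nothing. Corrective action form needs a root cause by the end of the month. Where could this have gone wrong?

My best bet is that the saved template admitted a near neighbour. Find the extra isolate in your distance matrix, then check these in order:

1. If it's borderline, compare your scheme, threshold and linkage with the organiser's, and rerun with theirs. Single linkage can chain in an outsider. Cutoffs and UPGMA can also admit one that's closer to some members than they are to each other. See whether it falls outside their clade on a rooted neighbour-joining tree, and confirm with whole-genome MLST or SNPs.

2. If it has under about 95% of loci called, missing data may have hidden differences, especially at 32x. Resequence above 50x.

3. If it's virtually identical to a cluster member, suspect a duplicated sample or carryover, which a shared sequence type would hide. Repeat from the original culture.

If it's still unclear, request the organiser's reads. Getting six again implicates your analysis, while five implicates your cultures or sequencing. Save the original output before rerunning, as evidence for the form.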